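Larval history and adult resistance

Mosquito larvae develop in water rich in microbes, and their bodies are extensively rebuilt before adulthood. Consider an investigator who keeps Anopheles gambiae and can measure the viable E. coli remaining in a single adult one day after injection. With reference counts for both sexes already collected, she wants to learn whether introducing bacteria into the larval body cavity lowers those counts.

The larval inoculum should be alive. Although heat killing avoids carrying an infection into adulthood, it can abolish a benefit that otherwise more than halves adult loads. Inject early fourth instars with approximately 34,000 colony-forming units of tetracycline-sensitive E. coli, then recover a resistant adult challenge strain on tetracycline agar. Compare untreated, broth-injected, heat-killed and microsphere groups. Undegradable microspheres also protect, which points to persistence as the requirement. Because support for this is limited, confirm the pattern locally. Where unchallenged adults still harbor bacteria, describe the effect as transstadial immune activation.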